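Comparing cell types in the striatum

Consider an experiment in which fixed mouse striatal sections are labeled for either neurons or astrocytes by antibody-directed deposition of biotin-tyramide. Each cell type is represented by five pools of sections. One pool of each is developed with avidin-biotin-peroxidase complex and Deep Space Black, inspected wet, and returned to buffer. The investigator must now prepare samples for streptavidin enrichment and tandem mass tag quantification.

All ten pools should go forward, because discarding the developed ones over presumed interference sacrifices precision. Sonicate each in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, heat for an hour at 99 °C, and dilute to 2% SDS before capture. This treatment probably unfolds avidin, exposing the covalently bound biotin. Evidence is limited to overall similarity at milligram inputs, so confirm that developed pools cluster with their unstained counterparts in principal component analysis and a heatmap. Adjust for staining, or exclude those pools, only if they shift consistently beyond ordinary replicate scatter.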